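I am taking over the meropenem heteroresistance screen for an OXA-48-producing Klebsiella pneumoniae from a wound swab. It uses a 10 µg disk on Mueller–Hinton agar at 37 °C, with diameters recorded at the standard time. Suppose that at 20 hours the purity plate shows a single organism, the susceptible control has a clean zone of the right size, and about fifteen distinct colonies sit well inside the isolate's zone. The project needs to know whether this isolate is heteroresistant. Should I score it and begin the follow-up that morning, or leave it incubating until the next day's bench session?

The choice turns on whether more incubation could alter the score. With OXA-48-like producers it can when the overnight zone is clear, since colonies that cannot be seen at 20 hours sometimes show by 40. Such a plate has to be held before anyone calls it negative. Mine would already have obvious colonies in the zone, from a pure culture and with a sound control. That is a positive screen, and extra colonies the following day would leave it just as positive.

So my morning would go like this.

1. I check that the diameter from the standard reading is on file and that the susceptibility and carbapenemase results have gone out. Neither should wait for my follow-up.
2. I photograph the test and control zones and enter the isolate as screen-positive, with colonies seen at 20 hours.
3. I pick several well-separated colonies from inside the zone, keeping each apart, and save the parent culture for comparison.
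4. I confirm the species of each pick. The purity plate is reassuring, but I want to identify the very colonies on which the conclusion will rest.
5. I set up meropenem minimum inhibitory concentrations for the picks and the parent in the same run. I do this promptly and with as little subculturing as possible, because unstable resistance can fade during passage.
6. I compare the values when they are ready. If the picks are clearly higher than the parent, that supports heteroresistance. If they match, local drug depletion or unstable resistance could be responsible, and I describe only the in-zone growth until population analysis profiling has been done.

The question that remains is what those colonies are, and keeping the disk plate warm for longer would not answer it. I will score the plate at 20 hours and start the follow-up that morning.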